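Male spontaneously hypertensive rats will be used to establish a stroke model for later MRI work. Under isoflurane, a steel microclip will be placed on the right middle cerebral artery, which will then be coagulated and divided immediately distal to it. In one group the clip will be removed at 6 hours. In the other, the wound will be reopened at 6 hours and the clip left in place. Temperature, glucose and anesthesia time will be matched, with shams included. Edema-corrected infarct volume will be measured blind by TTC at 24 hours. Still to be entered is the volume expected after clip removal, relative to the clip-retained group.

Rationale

The expected volume depends on what changes for the cortex when the clip comes off. Ordinarily, removal would let blood return through the middle cerebral artery, and the forecast would turn on how much tissue was still salvageable. Here, blood passing the opened clip immediately meets a coagulated, divided end. The distal territory remains disconnected, so both groups have a permanent occlusion.

Some benefit could remain if a branch arose beneath the clip or between it and the cut. With the division immediately distal, that segment is very short, and after six hours of compression beside a coagulation site it may well be thrombosed. Collateral supply from the anterior and posterior cerebral arteries is poor in this strain and is unaffected by the clip. Those poor collaterals also mean that most threatened cortex would already be lost by six hours. Equal volumes could therefore say nothing about a therapeutic window, since reperfusion would never have been tested.

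Removal might instead do harm, because it exposes the sealed stump to hypertensive arterial pressure and involves handling near the cortex. An occasional bleed is a risk, but a properly coagulated stump should hold, and a systematic enlargement of the infarct is unlikely. Reopening the wound in both groups, with matched anesthesia, temperature and glucose, removes the other plausible sources of a difference. Retained steel would distort MRI images and could move in the magnet, but it has no bearing on TTC staining, which should clearly delineate these infarcts at 24 hours.

The entry should be that edema-corrected infarct volume after clip removal is expected to equal that with the clip retained, a ratio of approximately 1.0, within ordinary variation between animals. Confidence is high because the prediction follows from the anatomy. Both arms should be described as permanent occlusion, so that the later MRI work, which would use the clip-free preparation, does not inherit it under the mistaken label of a reperfusion model.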